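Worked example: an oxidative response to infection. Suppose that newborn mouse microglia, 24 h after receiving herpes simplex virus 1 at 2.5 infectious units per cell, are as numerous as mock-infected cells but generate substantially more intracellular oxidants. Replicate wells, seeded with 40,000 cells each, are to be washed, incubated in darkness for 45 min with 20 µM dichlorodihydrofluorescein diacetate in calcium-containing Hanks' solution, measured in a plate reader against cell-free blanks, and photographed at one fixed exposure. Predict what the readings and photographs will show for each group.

The diacetate form of the dye enters cells, where esterases convert it to a retained, nonfluorescent compound. Oxidation then produces green fluorescent dichlorofluorescein, read at about 485 nm excitation and 530 nm emission. With equal cell numbers and matched loading, the group generating more oxidants will accumulate more fluorescence.

Could loading injure the microglia enough to distort that comparison? It would have to cause substantial leakage or detachment within 45 min, or stress one group much more than the other. A brief exposure to 20 µM is routine and generally well tolerated, calcium-containing Hanks' solution supports attachment, and darkness limits light-driven damage. Both groups also receive identical treatment, so dye injury is very unlikely to create or erase a substantial difference.

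Cell-free blanks will therefore give the lowest readings, reflecting plate background and slight spontaneous dye oxidation. Mock-infected wells will read modestly above them because resting microglia produce some oxidants. Infected wells will read substantially higher after blank subtraction, although the exact ratio cannot be predicted from the information given.

At the fixed exposure, the photographs will contain similar numbers of cells, faintly green in the mock-infected wells and clearly brighter, with some variation between cells, in the infected wells.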